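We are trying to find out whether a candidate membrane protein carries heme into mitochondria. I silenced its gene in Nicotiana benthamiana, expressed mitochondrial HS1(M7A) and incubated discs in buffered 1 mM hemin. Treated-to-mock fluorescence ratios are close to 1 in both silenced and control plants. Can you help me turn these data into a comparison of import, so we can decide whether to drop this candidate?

An organelle sensor can report import of added heme only if that heme first reaches the cytosol. In discs bathed without surfactant, hemin may never register there, probably because uptake is poor. Your data therefore cannot rule out the candidate.

Experience differs among labs, so test delivery yourself:

1. Express cytosolic and mitochondrial sensors separately in age-matched leaves of both groups.
2. Repeat the hemin treatment beside 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for 24 dark hours. Include a 24-hour gabaculine series at 0, 125, 250 and 500 µM.
3. Normalize summed EGFP/summed mKATE2 to each matching vehicle control.

ALA boosts endogenous heme and should lower the ratio, while gabaculine should raise it. This applies to mitochondria, cytosol and plastids, but scarcely to nuclei.

If ALA works and hemin does not, suspect delivery. Surfactants are an untested fix, so demand a cytosolic response before interpreting import. An altered mitochondrial ALA response after silencing would merit follow-up, although it would not prove transport.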